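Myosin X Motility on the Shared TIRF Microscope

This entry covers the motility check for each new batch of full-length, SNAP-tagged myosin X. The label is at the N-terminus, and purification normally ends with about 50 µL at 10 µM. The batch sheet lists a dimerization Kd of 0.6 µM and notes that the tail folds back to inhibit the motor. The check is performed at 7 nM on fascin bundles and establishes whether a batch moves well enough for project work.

1. Keep the motor at 10 µM until use, because over 80% of its chains are dimeric at that concentration.
2. Finish the chamber and focus first, so that nothing delays loading. Use 50 mM KCl and 1 mM ATP at 30 °C.
3. **Dilute to 7 nM and load immediately, starting from stock every time.** Dimers can outlast the dilution, so the equilibrium figure of about 2% may greatly understate what enters the chamber.
4. Leave out cargo and activating lipid, since the uninhibited minority provides enough runs.
5. Film for a few minutes at 5–10 frames per second, which adequately samples runs lasting about three seconds.
6. Track runs per actin length per minute against time since dilution, changing fields to avoid bleaching. This shows how long a chamber stays useful, which Kd and a guessed rate constant cannot tell you.
7. Test the leftover dilution at the end of the session. Slow dimer breakup is our probable but unconfirmed explanation, and reduced activity would support it.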